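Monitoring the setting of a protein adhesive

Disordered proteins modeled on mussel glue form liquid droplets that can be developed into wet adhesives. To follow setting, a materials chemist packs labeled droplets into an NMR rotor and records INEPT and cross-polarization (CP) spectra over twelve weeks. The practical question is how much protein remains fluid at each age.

INEPT intensity depends on how fast molecules move as well as how many are mobile. Aging droplets can therefore yield larger, narrower peaks despite accumulating solid, probably because their fluid protein reorients more rapidly. Raw areas would then overstate the unset fraction.

Determine both transverse relaxation times at each age, and multiply the area by exp(tH/T2H + tC/T2C), where tH and tC denote total proton and carbon transfer times. Model CP independently, as it can appear within hours and flatten while INEPT still grows. Evidence across laboratories is inconsistent, so confirm both trends for each adhesive.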